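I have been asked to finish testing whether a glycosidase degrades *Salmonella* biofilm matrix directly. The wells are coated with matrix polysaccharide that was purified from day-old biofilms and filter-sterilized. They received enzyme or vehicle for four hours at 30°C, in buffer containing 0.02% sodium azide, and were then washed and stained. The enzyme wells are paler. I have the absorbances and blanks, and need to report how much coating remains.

Does the low azide concentration matter? It would if I were relying on it to silence a living biofilm, which can take around 6% and calls for a luminescence titration. Cells left active could then disperse themselves and mimic direct attack. But this coating is purified and sterile, so there are no cells to respond. The azide is only preserving the buffer, and 0.02% suits that job. I will subtract blanks, calculate 100 × enzyme absorbance / vehicle absorbance, and report the loss as a direct effect on the isolated polysaccharide.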